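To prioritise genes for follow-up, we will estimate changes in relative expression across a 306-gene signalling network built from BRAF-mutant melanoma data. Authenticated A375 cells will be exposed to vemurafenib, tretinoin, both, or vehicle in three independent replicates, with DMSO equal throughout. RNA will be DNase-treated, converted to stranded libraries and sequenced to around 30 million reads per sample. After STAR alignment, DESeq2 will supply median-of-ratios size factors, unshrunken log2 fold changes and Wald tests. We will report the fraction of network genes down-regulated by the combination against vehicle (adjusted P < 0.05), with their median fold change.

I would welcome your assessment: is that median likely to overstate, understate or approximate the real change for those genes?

The main concern is that the same data select the genes and measure their changes, so genes that noise pushed downwards are preferentially counted. At 30 million reads, a typical expressed gene has several hundred counts or more, giving roughly 5% counting noise. With perhaps 10–15% variation between cultures, three replicates give a standard error near 0.15 log2 units and a significance threshold around 0.35. Vemurafenib shuts down the pathway A375 cells depend on, so many responsive network genes should fall by roughly 0.7–2 log2 units. These pass almost regardless of noise. Inflation mainly affects weakly expressed or borderline genes, which have limited influence on a median.

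Lower read yield or a general fall in RNA could also seem to mimic suppression. However, size factors absorb depth differences, and a uniform fall per cell cancels out of relative expression, which is your stated target. Lopsided regulation could shift the normalisation, but probably by much less than these effects.

I expect the median to approximate the real relative change for those genes, with selection inflating it by roughly 0.1 log2 units or less. That would only become material if the median landed close to the significance threshold, which is unlikely with this treatment.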